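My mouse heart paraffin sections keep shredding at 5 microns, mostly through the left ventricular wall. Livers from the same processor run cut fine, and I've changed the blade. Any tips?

Most likely the hearts are overdehydrated and brittle, since dense ventricular muscle can harden on a schedule that suits liver. Face the block, soak it on wet ice for 15 to 30 minutes, then cut slowly and evenly. Take the first few good sections and soak again, because the water only penetrates a little way. If that helps, shorten future processing to roughly 20 to 30 minutes per station, limit time in absolute alcohol and xylene, and keep the wax around 60°C.

The next possibility is poor infiltration of the thick wall. Look at the block face: dry, hard tissue that splinters is overprocessed, whereas a soft, opaque or sunken center that worsens with soaking is underprocessed. For the latter, melt the block down, give it two or three changes of fresh wax, under vacuum if possible, and re-embed. If it's still mushy, take it back through xylene to absolute alcohol and reprocess.

If the tears start at the chamber, suspect hardened blood or trapped air. Re-embedding fixes air pockets, and rinsing out the blood at collection prevents the clots. Slicing future hearts transversely at 2 to 3 mm and fixing for 24 to 48 hours also makes processing more even.

For a stubborn, irreplaceable block, try a commercial tissue softener, rotate it 90 degrees, or cut at 7 microns.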